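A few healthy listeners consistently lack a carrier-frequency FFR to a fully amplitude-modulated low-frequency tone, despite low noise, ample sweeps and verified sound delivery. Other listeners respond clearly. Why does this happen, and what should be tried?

Most likely these listeners have normal responses that a carrier-only test misses. The tone also contains sidebands at the carrier plus and minus the modulation frequency, and some healthy listeners respond detectably only there. The reason is uncertain. They may encode the components differently, or the carrier FFR may cancel at your electrodes, since it sums several generators with different latencies, producing dips at frequencies that differ between people. I would try the following, starting with the existing data.

1. Test the sidebands, skipping any on mains or envelope harmonics. Count a response at the carrier or a remaining sideband, dividing 0.05 by the number of frequencies tested. Apply this rule to everyone and report which passed.

2. Check the polarity arithmetic. Subtracting responses to opposite polarities preserves the carrier and sidebands, while adding them preserves the envelope. A clear envelope response shows that the pathway and recording are working.

3. Change the montage, since generator orientation varies. Compare vertex to nape, vertex to each earlobe, and earlobe to earlobe. An ear canal electrode emphasizes peripheral sources, including the cochlear microphonic.

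4. Shift the carrier in steps of 20 to 30 Hz over about 100 Hz either side. A response that reappears nearby strongly suggests cancellation.

5. If responses are small everywhere, use a carrier around 300 to 500 Hz at about 80 dB SPL, or an unmodulated tone. Check low-frequency thresholds and tympanometry too, since mild conductive loss can go unnoticed.

Confirm any recovered response with the earphone tube clamped, and do the same for a strong responder, because stimulus artifact also contains sidebands and survives subtraction.

If nothing emerges at the carrier or sidebands, report the FFR as undetected and use the envelope response if it suits your question. Absence at one frequency does not establish abnormal phase locking.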